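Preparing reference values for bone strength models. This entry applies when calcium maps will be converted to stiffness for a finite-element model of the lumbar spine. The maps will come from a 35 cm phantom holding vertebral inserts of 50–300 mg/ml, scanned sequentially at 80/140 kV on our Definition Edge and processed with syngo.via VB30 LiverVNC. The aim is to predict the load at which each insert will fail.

1. Disable the iodine beam-hardening correction before exporting anything. It overcorrects calcium at this size, lowering concentrations by roughly a fifth and making the modelled bone too weak.
2. Scan calcium standards at 35 cm with the same protocol, and fit low-energy HU against high-energy HU. A borrowed slope is unsafe, because larger size raises it in sequential mode but lowers it in split-filter mode.
3. Enter that slope, about 1.57, as the ratio. These two changes together remove the bias in such phantoms.
4. Regenerate the maps, and only then calculate stiffness.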